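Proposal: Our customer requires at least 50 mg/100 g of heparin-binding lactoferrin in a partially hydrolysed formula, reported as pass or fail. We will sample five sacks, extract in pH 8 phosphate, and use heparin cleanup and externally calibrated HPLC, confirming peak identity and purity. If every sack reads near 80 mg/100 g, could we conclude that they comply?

Review: This method counts only protein that is both released and captured, so it can understate the content. With this type of formula, recovery is good in some labs and poor in others, for reasons still untested. You would need to check it with spikes before quoting an exact content or rejecting a sack.

For such losses to mislead a pass-or-fail decision, though, they must drag an acceptable sample below the limit. Your supposed readings are well above it. Complete recovery would mean a true content near 80, and half recovery would mean about 160. Both satisfy a minimum of 50.

Proceed with plain phosphate and, given those readings, report that the sacks pass.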